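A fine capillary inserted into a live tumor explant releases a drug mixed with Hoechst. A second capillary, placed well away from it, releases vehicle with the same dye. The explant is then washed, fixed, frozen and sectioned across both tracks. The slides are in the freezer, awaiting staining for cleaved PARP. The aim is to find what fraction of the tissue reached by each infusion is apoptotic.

Staining first and outlining the blue region afterward can understate the drug's local effect. To see why, follow the dye. In living tissue, it labels nuclei near the capillary. That pattern can survive fixation and sectioning, yet spread to every nucleus on wetting, probably because residual dye reaches cells that are now permeable.

Let the true region have area A and apoptotic fraction p. If spreading adds area B with fraction q, you measure (pA + qB)/(A + B). As B grows, this approaches q, the value for the surrounding tissue. A wet image cannot separate A from B, so A must be recorded earlier.

1. Warm the slides in a closed container with desiccant and air-dry them in darkness.
2. Image Hoechst and the tissue outline without buffer, mountant or coverslip.
3. Immunostain, reimage and align by edges and capillary holes.
4. Transfer the dry outlines and divide stained area by tissue area for each infusion.

The spreading is known only qualitatively, so check a spare section before and after wetting.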